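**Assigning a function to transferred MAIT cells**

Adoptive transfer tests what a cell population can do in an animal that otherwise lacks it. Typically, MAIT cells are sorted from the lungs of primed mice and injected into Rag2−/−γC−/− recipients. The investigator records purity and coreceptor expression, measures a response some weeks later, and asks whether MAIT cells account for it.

Even an excellent sort carries a few conventional T cells, which may make up roughly a tenth of the T cells after a fortnight. To eliminate them, follow an intravenous transfer of 10^5 cells with two intraperitoneal treatments, each containing 0.1 mg anti-CD4 and 0.1 mg anti-CD8. The first falls on day 2 and the last on day 5 or 6. Experiments begin no earlier than day 14.

Because many MAIT cells bear these molecules, one might predict a mainly double-negative graft. Yet expression of a depletion target does not necessarily determine what remains after a population expands. Conventional T cells become undetectable, whereas MAIT cells reach nearly their usual frequency and retain approximately normal CD4+, CD8+ and double-negative fractions. All three should therefore be analysed.

The mechanism is unresolved, and the limited evidence does not exclude temporary depletion. Verify cell numbers and subsets against untreated recipients, and include antibody-treated hosts without a graft. Different clones, schedules, doses, tissues or lymphocyte-replete hosts require fresh validation.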